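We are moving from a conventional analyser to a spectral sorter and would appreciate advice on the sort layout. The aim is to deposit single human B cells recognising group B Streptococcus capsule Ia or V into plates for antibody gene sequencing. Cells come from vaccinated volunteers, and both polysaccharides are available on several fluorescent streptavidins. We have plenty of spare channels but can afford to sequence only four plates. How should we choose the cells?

The usual first move is to spend spare channels on a bigger dump, a decoy and duplicate labels. You would still sequence irrelevant cells, because some B cells bind the capsules' sialic acid, apparently via Siglecs, and satisfy all three criteria on any instrument.

Treat the suspension with anti-Siglec-9 at 10 µg/mL before introducing probes. Label Ia and V with distinct fluorochrome pairs, and deposit only cells displaying one complete pair and nothing from the other. This treatment is lightly tested, so preview treated and untreated portions. Dual-serotype events should thin out while your targets persist.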